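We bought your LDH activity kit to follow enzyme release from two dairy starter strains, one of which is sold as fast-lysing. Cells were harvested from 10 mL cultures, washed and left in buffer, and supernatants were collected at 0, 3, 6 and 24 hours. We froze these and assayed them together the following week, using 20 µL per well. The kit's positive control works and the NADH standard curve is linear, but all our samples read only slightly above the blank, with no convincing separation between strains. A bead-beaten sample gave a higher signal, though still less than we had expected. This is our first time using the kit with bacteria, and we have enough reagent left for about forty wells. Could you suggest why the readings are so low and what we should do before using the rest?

My best bet is that the LDH lost activity before you assayed it, through freezing in dilute buffer, with too little enzyme per well adding to the problem. The positive control and standards show that the reagents work, but the weak bead-beaten sample suggests that low lysis is not the whole explanation.

The other main possibility is a mismatch with the assay. Lactococcal LDH and that of several other starters depend strongly on fructose 1,6-bisphosphate (FBP), and phosphate can inhibit the lactococcal enzyme. If these are lactococci, I would suspect this first. Kits that measure NADH formation also run the reaction from lactate, which these enzymes can do poorly, and an L-lactate substrate will miss the D-LDH that dominates in Leuconostoc and Lactobacillus bulgaricus. Check your species against the kit's substrate.

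Spend about twelve wells on diagnosis. Resuspend a fresh 10 mL culture of each strain in 1 mL of cold assay buffer, bead-beat in short bursts with cooling, and spin. For each strain, test fresh lysate, fresh lysate with 1 to 5 mM FBP, frozen and thawed lysate, and a tenfold dilution of fresh lysate. Use the remaining four wells for a blank, an FBP blank, the positive control and the positive control mixed with your lysis-experiment buffer. Read kinetically for 30 to 60 minutes. This shows whether activation, freezing, concentration or buffer inhibition is responsible.

Once the lysate gives a strong signal, repeat with cells concentrated five to tenfold and matched for OD. Assay supernatants on the day, using 50 µL if the protocol allows. Duplicates of both strains at 0 and 24 hours, plus total lysates, take twelve wells, leaving room for standards. Report release as a percentage of each strain's total, and record OD600 loss alongside.

If fresh lysates stay weak, save the kit and follow NADH consumption at 340 nm with 10 mM pyruvate, 0.2 mM NADH and 1 mM FBP near pH 7.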